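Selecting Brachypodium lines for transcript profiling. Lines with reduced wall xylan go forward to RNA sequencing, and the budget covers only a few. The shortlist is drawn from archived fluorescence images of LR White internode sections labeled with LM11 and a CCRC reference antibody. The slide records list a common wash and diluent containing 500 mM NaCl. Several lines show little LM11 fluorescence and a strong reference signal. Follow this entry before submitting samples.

LM11 was washed in 500 mM NaCl, where rat LM and JIM antibodies may bind unreliably despite bright mouse CCRC labeling.

1. Hold the shortlist, because dim lines may have normal xylan.
2. Relabel using 100 mM NaCl for washes and secondary dilution, since bound LM11 encounters both.
3. Run matched 500 mM sections with the same secondary and exposure, including positive and no-primary controls in each buffer, because evidence for this effect is informal.
4. If specific signal rebounds, rerank every line at 100 mM. Otherwise, you could spend the sequencing budget on a buffer artifact.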